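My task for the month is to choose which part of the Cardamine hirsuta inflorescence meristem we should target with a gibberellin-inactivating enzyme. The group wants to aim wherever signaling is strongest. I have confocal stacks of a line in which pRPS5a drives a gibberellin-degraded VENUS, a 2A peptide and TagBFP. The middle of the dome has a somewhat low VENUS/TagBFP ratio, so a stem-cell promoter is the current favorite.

Two proteins made in equal amounts need not fluoresce in a constant ratio. In Arabidopsis, this cassette reads low at the inflorescence meristem center even without a degron. I don't know whether Cardamine shares that behavior, but if it does, I could choose our target from an artifact.

So I'll first build matched nondegradable lines, including a degron-free one in case the hormone-insensitive version is silenced. I'll confirm expression, image them exactly like the sensor, and calculate R = VENUS/TagBFP per epidermal nucleus.

After aligning centers and primordia, I'll divide each control by its peripheral median and average by position to get B(x). Viewing R/B(x) beside B(x) should help, though this untested correction assumes the lines share one multiplicative bias.

For the decision, I want uncorrected center/periphery ratios per plant, with the sensor mean divided by the control mean. Stem cells stay the favorite only if bootstrapping plants from both lines puts that quotient clearly below one, and added gibberellin lowers the sensor ratio while leaving the control alone.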